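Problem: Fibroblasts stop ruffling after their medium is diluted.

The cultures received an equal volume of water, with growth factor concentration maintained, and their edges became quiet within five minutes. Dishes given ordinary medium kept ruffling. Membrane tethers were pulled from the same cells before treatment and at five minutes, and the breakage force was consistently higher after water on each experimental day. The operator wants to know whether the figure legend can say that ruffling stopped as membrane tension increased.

Explanation: Static tether force reports apparent membrane tension, whereas the amount of water added tells you only the size of the osmotic challenge. Trouble arises when cells compensate for that challenge. Stimulated HL-60 cells, for instance, can stay polarized at half-strength osmolarity with no detectable force increase. Responses are mixed across laboratories, so check against force readings from your own preparation.

Here those readings already exist, and force rose within cells at the relevant time. This dose exceeds whatever these fibroblasts can buffer.

Action: Keep the dilution and finish the normal analysis. Use traces with a single breakage step and a tether lifetime of no more than 15 seconds. Calculate T = F²/(8π²B), where F is tether force and B is a bending rigidity suitable for your cells. If B is unknown but assumed constant, report the fold change as (F after/F before)².

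The legend can stand as proposed. A harsher shock would only add side effects. To go further and claim that tension caused the arrest, reproduce it at normal osmolarity, for example by stretching the substrate.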